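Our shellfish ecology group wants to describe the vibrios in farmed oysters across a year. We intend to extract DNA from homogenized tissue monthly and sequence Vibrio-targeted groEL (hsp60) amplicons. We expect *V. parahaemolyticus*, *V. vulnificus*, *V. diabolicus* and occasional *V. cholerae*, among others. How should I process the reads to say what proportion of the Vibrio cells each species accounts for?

Plan on sequencing some samples of known composition, because dividing each species' reads by the total gives only its share of reads.

In mixtures of cultured cells, this assay overrepresents *V. vulnificus* and *V. cholerae*, by a bit more than double when each is a tenth of the population. It modestly inflates *V. parahaemolyticus* and understates *V. diabolicus* severalfold. That is known for one laboratory protocol. Whether it carries over to oysters, or to those first two species when rare, remains open, so check your setup.

1. Build references from genomes, cut down to the amplified region. Keep both hsp60 copies wherever there are two, and add their reads together. Drop reads below 90% identity to any Vibrio reference.

2. Count cells of your main species and combine them in equal and unequal proportions, with replicates. Use the extraction and PCR you will use for the oysters, and compare the resulting read shares with what you put in. Spend your effort here, since extra reads or extra oysters will simply repeat any bias.

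3. If the differences matter, try adjusting for efficiency. In the equal mixture, efficiency = read share / cell share. Divide each sample's read shares by the corresponding efficiencies, then divide each result by their total. For species you could not calibrate, try a range of efficiencies and see whether your conclusions move.

4. Confirm that the adjustment reproduces the unequal mixtures, as it presumes constant relative efficiencies. Even success there does not establish its accuracy in oyster tissue.

Don't substitute a division by two for these steps. The second hsp60 copy in *V. vulnificus* and *V. cholerae* might contribute, but the cause is unresolved.

For your survey, I would publish read shares and flag those two species as possible overestimates. Add adjusted figures only if the mixtures support them, stating that they are unverified in oysters.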